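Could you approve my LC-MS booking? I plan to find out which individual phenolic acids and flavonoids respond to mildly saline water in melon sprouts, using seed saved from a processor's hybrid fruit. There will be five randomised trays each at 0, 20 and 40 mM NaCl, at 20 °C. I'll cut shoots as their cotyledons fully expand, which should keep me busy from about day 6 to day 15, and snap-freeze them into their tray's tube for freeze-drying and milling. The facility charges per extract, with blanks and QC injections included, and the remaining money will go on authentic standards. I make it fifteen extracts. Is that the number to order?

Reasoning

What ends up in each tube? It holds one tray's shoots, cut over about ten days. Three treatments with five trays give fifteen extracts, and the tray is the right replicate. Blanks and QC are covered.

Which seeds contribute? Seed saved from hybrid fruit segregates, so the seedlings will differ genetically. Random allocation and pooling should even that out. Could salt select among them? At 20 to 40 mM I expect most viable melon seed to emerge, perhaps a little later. Does cutting at a fixed stage handle that? Only if shoots that look alike are chemically alike, which the plan assumes without testing. A day 15 shoot is over twice as old as a day 6 shoot, has sat longer in salt and may differ genetically. Its phenolics could differ by more than mild salinity changes them, and could respond differently to salt.

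What would one tube then show? If salt enlarges the late share, any compound richer in late shoots rises without either group changing. A real response confined to early shoots gets diluted. Recording harvest dates cannot unmix the powder.

I would order thirty extracts. Give each tray an early and a late tube, with a cutoff fixed beforehand, say day 10, and record each tube's shoot count and dry mass. Sow enough for the smaller group to supply an extraction. Then compare salt levels within each group, with tray as a random effect. Weighting by dry mass still gives you the whole-tray values.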